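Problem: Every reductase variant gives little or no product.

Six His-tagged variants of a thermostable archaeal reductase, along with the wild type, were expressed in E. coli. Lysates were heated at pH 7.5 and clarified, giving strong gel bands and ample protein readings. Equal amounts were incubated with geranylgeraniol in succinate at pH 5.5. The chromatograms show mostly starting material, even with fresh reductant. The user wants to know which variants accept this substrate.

Such results can arise when enzyme survives heating at neutral pH but precipitates in the acidic reaction, after the gel and protein readings were taken. Evidence is limited to one reductase, so check by incubating an aliquot under assay conditions, spinning it, and comparing pellet and supernatant by SDS-PAGE. If the enzyme pellets, prepare it again without heating. Bind clarified lysate to cobalt or nickel resin, wash, elute at pH 7.4, and acidify only when assembling reactions. Confirm solubility and wild-type turnover of a known substrate before calling any variant inactive.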